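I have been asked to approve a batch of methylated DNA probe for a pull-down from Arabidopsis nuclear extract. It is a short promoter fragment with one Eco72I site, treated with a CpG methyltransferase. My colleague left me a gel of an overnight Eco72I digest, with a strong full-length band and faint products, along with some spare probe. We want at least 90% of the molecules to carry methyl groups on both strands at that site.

My first thought is to call the full-length band finished probe. But what happens to a molecule with only one methyl group? Even beside the cleaved bond, that group gives only partial protection. At 1.8 units per pmol for 16 hours at 37 °C, I should expect roughly half of those molecules to survive, whichever strand is modified. Unmethylated probe would all be cut, and finished probe would resist. The faint products could therefore represent just half of my defective material.

That half is only a rough estimate, and unit arithmetic cannot improve it. I need synthetic versions of this probe methylated on neither strand, the top, the bottom and both. Once the first digests completely and the last stays intact, the middle two give me h, the hemimethylated fraction cut.

I will redigest the batch alongside them and measure its cut fraction, C. The unfinished share lies between C and C/h, using the smaller h. I can approve it if C/h is at most 0.10, which probably means no more than about 5% cleavage.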